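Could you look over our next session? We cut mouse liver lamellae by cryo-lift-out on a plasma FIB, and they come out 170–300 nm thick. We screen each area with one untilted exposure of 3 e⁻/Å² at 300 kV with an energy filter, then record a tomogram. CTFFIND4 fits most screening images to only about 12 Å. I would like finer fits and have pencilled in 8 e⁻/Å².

Each image sums signal from every depth of the lamella, each at a different defocus, which probably washes out the outer Thon rings. Between about 1 and 9 e⁻/Å², extra exposure raises the confidence score but barely changes fitted resolution, so keep your dose and try milling thinner.

Plot each screening image's fitted resolution against local thickness from its tomogram, and mill to the thickness that meets your needs. The relationship is correlational, so confirm that the new liver lamellae are both thinner and better fitted. Compare doses only at matched thickness.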